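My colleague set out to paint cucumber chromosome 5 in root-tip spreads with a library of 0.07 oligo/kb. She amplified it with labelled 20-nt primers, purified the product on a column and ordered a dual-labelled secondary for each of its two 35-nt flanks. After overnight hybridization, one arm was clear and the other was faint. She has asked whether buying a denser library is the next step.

**Review.** She should first buy two more secondaries. Her design treats the probe as one strand, but PCR supplies two, and both bind the chromosome. Their flanks make four different landing sites, of which she fills half. Covering all four raises the possible dye load per strand from three to five.

The set should contain both flank sequences and their reverse complements, each lacking the 2 nt beside the genomic segment and carrying her primer dye at both ends. Although these can pair in the tube, she should still get brighter paint, without preparing single strands.

She should premix them at 10 µM and add about 1 µL, with 1 µL of probe, to a final 18–20 µL of hybridization mix. Everything is denatured together and left on the denatured slide overnight at 37°C before normal washes.

Direct evidence is slim, so I would image the faint arm with zero, two and four secondaries at the same exposure. Any repetitive stretch without oligos will remain unpainted.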